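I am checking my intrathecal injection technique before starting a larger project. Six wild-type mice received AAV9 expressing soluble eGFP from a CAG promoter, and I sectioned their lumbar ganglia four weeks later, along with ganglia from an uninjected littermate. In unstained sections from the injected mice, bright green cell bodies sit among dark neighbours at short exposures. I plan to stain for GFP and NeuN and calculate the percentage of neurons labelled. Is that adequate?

Yes, go ahead with the antibodies. Protein staining becomes doubtful when each neuron makes very little reporter, as can happen with a fluorescent tag fused to a membrane channel such as GluCl. Positive cells then merge into background, and in situ hybridisation for the mRNA is the better way to count. Your soluble eGFP already separates the cells clearly without staining, so that difficulty does not apply.

Stain injected and uninjected sections together for GFP and NeuN. Image them with identical settings, avoiding saturation. Outline neurons in the NeuN channel so that green fluorescence does not influence which cells you select, and use sections far enough apart to avoid counting a cell twice. Set one GFP threshold from the background in the uninjected tissue and apply it throughout.

Score roughly 300 or more neurons per mouse, sampling the same spinal levels in each, and divide the GFP-positive count by the total. Report each animal separately, since the variation between mice is what tells you how consistent your injections are.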